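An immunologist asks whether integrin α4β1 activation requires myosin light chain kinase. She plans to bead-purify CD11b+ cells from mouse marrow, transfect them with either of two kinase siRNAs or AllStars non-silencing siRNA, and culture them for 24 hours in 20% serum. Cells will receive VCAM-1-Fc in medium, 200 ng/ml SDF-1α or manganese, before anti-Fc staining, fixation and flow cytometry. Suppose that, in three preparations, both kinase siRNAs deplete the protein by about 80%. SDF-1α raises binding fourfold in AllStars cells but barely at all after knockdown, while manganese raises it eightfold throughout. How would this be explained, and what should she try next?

Let's start with what the two stimuli do. SDF-1α signals through CXCR4 to activate the integrin from inside, while manganese acts directly on its extracellular domain. We therefore have one test of signalling and another of whether usable integrin is present.

We might worry that transfection, which cell lines tolerate well, damages or activates primary marrow cells. But AllStars cells undergo the same treatment and still respond fourfold. Damage would have to eliminate that response specifically with both kinase sequences while sparing the eightfold manganese response, which is unlikely.

An Fc-tagged ligand also assumes that cells ignore the tag, whereas myeloid cells carry Fc receptors. Could those supply our signal? They would mainly add background and compress the fold changes, and manganese should not increase Fc binding eightfold. With that same wide window throughout, we cannot reasonably blame them for the selective loss. Fc block and an α4-blocking antibody would confirm the binding specificity.

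So we read this as a requirement for myosin light chain kinase in SDF-1α-driven inside-out activation of α4β1, with the integrin still present and able to bind ligand. Since knockdown removes the whole protein, she should next ask whether its catalytic activity or a scaffolding role is needed. We would compare rescue by siRNA-resistant wild-type and kinase-dead versions of the isoform these cells express, supported by acute inhibition and a myosin light chain phosphorylation measurement. Surface CXCR4, Rap1 activation and talin recruitment would then locate the interrupted step.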